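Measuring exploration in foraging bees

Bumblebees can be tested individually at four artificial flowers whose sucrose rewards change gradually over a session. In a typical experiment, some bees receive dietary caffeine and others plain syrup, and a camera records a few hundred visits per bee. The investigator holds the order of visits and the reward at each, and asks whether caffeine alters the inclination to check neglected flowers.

Animals often repeat choices made several visits earlier, regardless of reward. Because recently visited flowers are also the best known, a model remembering only one visit mistakes this for avoiding uncertainty. Weakened repetition can then conceal reduced exploration.

Give each flower a trace H, initially zero. After every visit, multiply all traces by 1 − α and add α to the visited flower's. Fit P ∝ exp[β(μ + φU + ρH)], where μ is Kalman-estimated reward and U counts distinct alternatives visited since. Cross-validate U against Kalman uncertainty. Let caffeine shift both ρ and logit α, alongside β and the exploration weight φ.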